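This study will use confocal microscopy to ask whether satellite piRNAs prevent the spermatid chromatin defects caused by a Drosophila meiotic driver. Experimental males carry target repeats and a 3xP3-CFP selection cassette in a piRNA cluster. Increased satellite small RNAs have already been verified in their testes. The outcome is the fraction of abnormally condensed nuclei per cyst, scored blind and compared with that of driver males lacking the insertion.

The primary comparison will use a derivative lacking CFP. A strongly promoted marker can conceal a cluster insert's activity despite verified overexpression, and imaging is as vulnerable to this as progeny counting. No null will be interpreted from CFP-positive males alone.

We will delete the cassette by editing, or by transient introduction of Cre if it is loxP-flanked, and verify deletion and repeat retention by PCR. Parental, CFP-positive and CFP-free males will share a background. Keeping all three lets us test for interference, whose generality is unknown. Cyst scores will be averaged within males, and sequencing will cover both satellite and host cluster RNAs.

A secondary analysis will seek the same rescue from native satellite RNAs in Kipferl knockouts. These animals will qualify only if replicated testis libraries from the imaged genotype show increased satellite small RNAs. Their broader repeat changes preclude using them alone.

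Improved condensation after cassette deletion only, with agreement from qualifying knockouts, will be reported as probable masking. Persistent defects despite marker-free overexpression will be reported as specific to this dose and driver.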